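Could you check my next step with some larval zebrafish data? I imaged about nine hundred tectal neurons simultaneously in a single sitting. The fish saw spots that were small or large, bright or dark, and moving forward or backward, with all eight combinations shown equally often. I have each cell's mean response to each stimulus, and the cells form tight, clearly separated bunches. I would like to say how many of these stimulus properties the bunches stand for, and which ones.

You can take both answers from the best match between clusters and properties, scored by adjusted mutual information (AMI). I would distrust that count if your candidates were correlated or you had combined sessions with shifting tuning, because real clusters can then merge. Your balanced stimuli make the properties orthogonal, and one sitting leaves no variation between sessions. With bunches this clean, the chance correction is unlikely to hide a real property.

Start by centring each eight-element response and property vector and scaling it to unit length. Include sign-flipped copies of the responses, since cells may prefer either level. Run spherical k-means over a range of odd and even counts to obtain U, deciding in advance how to handle two clusters, which flipping alone can produce.

For each of the seven non-empty property subsets, label cells by their closest signed property to obtain V. Calculate (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), using mutual information MI, its chance expectation and the entropies H. If the maximum survives jackknifing, report that subset as your answer.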